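A microbiologist would naturally assume that bacteria digesting the polymer levan will clear the agar around them. Active colonies can instead turn it cloudier, probably because clearing takes more complete digestion. Picking only clear halos throws away working enzymes.

Virologists face something similar when counting foamy virus infections with a reporter switched on by the viral protein Tas. Most infected cells can lack Tas activity, and so go uncounted. In each field, the signal carries a second condition that real positives needn't meet.

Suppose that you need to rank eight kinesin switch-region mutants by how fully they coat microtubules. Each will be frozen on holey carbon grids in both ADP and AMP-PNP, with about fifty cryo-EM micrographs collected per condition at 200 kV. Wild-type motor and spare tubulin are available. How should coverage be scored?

Ask what each candidate score requires besides binding, since samples failing that requirement will look empty. The customary 80 Å layer line needs heads held in register, much as clearing seems to need thorough digestion and the reporter needs Tas. Mutation or nucleotide can loosen a head without releasing it, sending a well-coated sample to the bottom of your ranking. Like the cloudy halo, a shaggy coat may be a positive of unfamiliar appearance.

Measure coverage and order separately:

1. Image bare microtubules and saturated wild type alongside the mutants.
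2. Align and sum segments in real space, regardless of apparent decoration.
3. Average along the axis and scale to the tubulin wall, matching protofilament number and defocus.
4. Integrate outer density over a band wide enough for smeared heads, and compare with both controls.
5. Record strong density with a weak line as disordered decoration.
6. Check such samples, and doubtful rejections, by co-sedimentation in matching buffer and nucleotide.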